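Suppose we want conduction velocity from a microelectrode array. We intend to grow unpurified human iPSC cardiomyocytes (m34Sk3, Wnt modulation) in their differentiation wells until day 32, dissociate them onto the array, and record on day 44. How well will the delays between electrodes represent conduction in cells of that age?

Velocity is electrode spacing divided by activation delay, and each delay depends on the route the wave takes. That route depends on age at dissociation. These cultures form connected, uniformly conducting pathways when replated by day 18, but mostly separate clusters from day 21 onward, with slow, uneven conduction even after ten days of recovery. Your delays would therefore include a replating defect. Since undissociated cultures stay uniform as they age, it follows that the transfer should come first and the ageing afterwards. Seed the arrays on day 16 and leave the cells there until day 44.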